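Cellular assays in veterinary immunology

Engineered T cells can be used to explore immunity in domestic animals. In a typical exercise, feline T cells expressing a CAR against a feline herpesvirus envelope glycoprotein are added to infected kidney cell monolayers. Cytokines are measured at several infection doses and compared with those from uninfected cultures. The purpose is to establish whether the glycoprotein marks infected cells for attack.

An infected monolayer presents envelope antigen in two places: on cells and on the virions they release. Both sources grow with dose, and either may activate a CAR. Rising cytokines are therefore ambiguous, even after washing, because release continues throughout the assay. This difficulty does not arise for antigens absent from particle surfaces. Its extent in feline cultures is uncertain and must be measured.

Begin with the most informative test, which contains no target cells. Expose 50,000 T cells per well to purified virions at 0.5–8 infectious units per cell, alongside virus-free wells and an anti-CD3/CD28 positive control. Assay supernatants after 24 hours. If the specific CAR responds while irrelevant CAR and non-transduced cells do not, it recognises virions.

Next, determine by qPCR how much virus each infection dose releases. Where virions alone, at equal genome counts, elicit about as much cytokine as coculture, they could explain the response. The difference between the readings is not a measure of cell recognition, since stimuli may combine non-additively.

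Then examine the targets. Select a day when unpermeabilised cells stain well, as permeabilisation also reveals inaccessible protein. Where a luciferase reporter virus is available, calculate at six hours:

Release ratio = coculture supernatant luciferase ÷ supernatant luciferase from infected wells without T cells.

A ratio exceeding that for non-transduced cells signifies recent lysis. Confirm separately that virus-free, antigen-expressing cells trigger the receptor.

Two checks complete the work. Secreted factors alone can reduce a viral signal substantially, perhaps by half, so apply cell-free coculture medium to other infected cells with and without cytokine-neutralising antibodies. Infection may also suppress T cells, so supply targets with an unrelated antigen and follow its matching CAR across doses. Virion stimulation might hide such suppression, though this remains unproven.

Unless virions have tested negative, ascribe the cytokines to either or both antigen sources. Reserve claims of cell recognition for independent evidence, such as surface antigen accompanied by specific lysis.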